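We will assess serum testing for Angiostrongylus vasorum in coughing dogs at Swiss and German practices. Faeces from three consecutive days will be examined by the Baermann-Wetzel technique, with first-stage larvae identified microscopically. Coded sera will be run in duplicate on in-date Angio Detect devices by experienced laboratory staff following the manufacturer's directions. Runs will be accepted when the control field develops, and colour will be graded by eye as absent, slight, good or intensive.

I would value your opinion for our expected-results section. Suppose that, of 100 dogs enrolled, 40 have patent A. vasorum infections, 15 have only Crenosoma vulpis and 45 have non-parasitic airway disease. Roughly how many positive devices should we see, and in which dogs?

The test line forms when circulating A. vasorum antigen bridges a labelled antibody and an immobilised one. It therefore responds to worm material in serum, and airway inflammation alone should produce only the control signal.

Related nematodes could in principle supply a similar antigen. Crenosoma vulpis is the relevant candidate, but about a third of those 15 dogs would have to react to add five positives. The antibodies are selected for A. vasorum, and Crenosoma lives in the airways, whereas adult A. vasorum release antigen directly into blood. Appreciable cross-reaction is therefore unlikely. Heartworm does live in the circulation, but is uncommon in these countries and absent from the stated groups. Without A. vasorum, this cohort should yield no positives, or perhaps one.

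Signal can also be missed when antigen is scarce or masked by the dog's own antibodies. Scarcity matters most early in infection, and these 40 dogs already have reproducing adults. A few false negatives remain likely, so a rough sensitivity of 85 to 95% is reasonable. Duplicate devices will not recover masked antigen, and a valid control field does not exclude it, but the loss should be modest.

The expected result is roughly 35 positive dogs, plausibly 34 to 38, essentially all among the 40 with patent A. vasorum, with colour ranging from slight to intensive. In duplicate, that is about 70 positive devices out of 200. The 15 dogs with only Crenosoma and the 45 with non-parasitic disease should test negative.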